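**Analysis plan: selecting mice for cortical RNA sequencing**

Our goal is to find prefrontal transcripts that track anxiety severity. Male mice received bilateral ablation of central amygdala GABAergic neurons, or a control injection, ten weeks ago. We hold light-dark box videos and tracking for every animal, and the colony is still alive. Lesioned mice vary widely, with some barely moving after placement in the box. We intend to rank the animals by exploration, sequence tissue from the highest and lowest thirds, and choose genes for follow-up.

The ranking must be validated before any tissue is taken. This ablation can cause epilepsy within one to two months, and placement in a new box may provoke seizures. The least exploratory mice could thus be ictal or postictal. Since seizures also change gene expression, sequencing the extremes could yield a convincing list of seizure-response genes mislabeled as anxiety genes.

**Existing records.** A blinded observer will grade all footage, including transfers, on the modified Racine scale: facial movements (1), head nodding (2), one-sided forelimb clonus (3), bilateral clonus with rearing (4), falling (5) and death (6). We will also list unexplained deaths.

**Recording during behavior.** This is the decisive step, because the old videos cannot reveal every seizure. Both groups will receive frontal and parietal screw electrodes referenced over the cerebellum. After recovery, we will acquire 1 kHz EEG synchronized with video across several home-cage days, the transfer and a repeat test in an unfamiliar box.

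**Event detection.** With thresholds calibrated on baseline and control recordings, we will match immobile bouts to spikes and to high-amplitude discharges followed by flattening. Postictal periods will end when the EEG returns to baseline.

**Ranking.** We will report seizure incidence and rank mice on the repeat test twice, with and without ictal and postictal time. Mice with no usable time will remain unranked. Selection will use the second ranking, and expression models will include seizure burden and time since the last detected event. If low exploration and seizures cannot be separated, we will drop the anxiety comparison.

**Limits.** Chronic epilepsy may affect both behavior and transcripts between attacks, and brief surface recordings can miss rare or deep seizures. Candidates will therefore be called ablation-associated until checked with acute reversible inhibition, also under EEG. Provocation by novelty is poorly quantified, so we will compare event rates before and after transfer.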